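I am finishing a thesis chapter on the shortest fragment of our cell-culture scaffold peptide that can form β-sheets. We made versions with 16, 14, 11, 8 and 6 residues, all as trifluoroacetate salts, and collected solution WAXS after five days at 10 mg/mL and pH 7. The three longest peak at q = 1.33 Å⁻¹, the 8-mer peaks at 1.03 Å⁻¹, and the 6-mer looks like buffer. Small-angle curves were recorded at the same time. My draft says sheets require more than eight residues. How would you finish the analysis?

Hold that conclusion, because your 8-mer may well form β-sheets. The strand reflection depends on the whole lattice, and oblique packing could remove it without moving neighboring strands apart. I would work in this order.

First, apply d = 2π/q. Your long fragments give 4.7 Å and the 8-mer gives 6.1 Å. Something in that sample is ordered, but packed differently. The spacing could be lamination, meaning sheet stacking, and you should not dismiss this because textbooks quote 8–12 Å.

Second, collect amide I infrared spectra of all five in D₂O. This is the measurement most likely to change your answer. Exchange out the trifluoroacetate, then repeat the scattering on the exchanged material so that the counterions agree. Keep concentration, acidity and the five-day age matched too, since assemblies can rearrange over days. Look for a strong, narrow band near 1620 cm⁻¹. Some disordered signal near 1650 cm⁻¹ does not cancel it.

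Third, look for fibrils in cryo-electron micrographs and in your small-angle curves. If the 6-mer truly does not assemble, expect no fibrils, negligible scattering and no β-sheet band.

Fourth, fit elliptical cylinders to the small-angle data from the fibrillar samples. Calculate each cross-section as πab from the semiaxes a and b. A thicker 8-mer fibril would support altered packing, as would bundles, phase separation or a sharp peak at a spacing of around 2 nm.

Finally, base the minimum length on spectroscopy and imaging. If the 8-mer has the band and fibrils, count it as a differently packed β-sheet. If it lacks the band, explore other conformations. With WAXS alone, say that its packing differs, possibly reflecting stacking, and that β-sheets remain possible. Avoid "no detectable β-sheet order."

Oblique packing and lamination near 6 Å are proposals drawn by analogy from few peptide families. You would need diffraction from aligned fibrils to test them.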